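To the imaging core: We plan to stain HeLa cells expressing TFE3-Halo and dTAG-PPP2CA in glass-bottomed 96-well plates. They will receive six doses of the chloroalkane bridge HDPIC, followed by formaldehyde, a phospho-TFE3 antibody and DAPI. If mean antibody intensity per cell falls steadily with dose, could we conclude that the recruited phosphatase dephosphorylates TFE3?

Reply: Your stain sees only the modified form of a protein, and your treatment attaches directly to that protein. Whenever a treatment can change how much protein there is, losing the molecule looks just like losing its modification. If HDPIC lowers TFE3-Halo levels, your cells will dim, and you will credit the enzyme with work it may never have done.

This happens with the related protein TFEB in U2OS cells. Chloroalkane bridges deplete TFEB-Halo dose-dependently without detectable dephosphorylation, although the same phosphatase acts rapidly through a non-covalent bromoTAG-dTAG bridge. Covalent labelling might destabilise the fusion, but that is unproven, and for TFE3 the loss is only a suspicion.

Validate the tags and compound on your target before booking the microscope. Blot the dose series in lines with matched levels of active PPP2CA, inactive H118Q or dTAG alone. Score total TFE3 against a loading control, and phospho-TFE3 against total. Claim dephosphorylation only if the second ratio falls, and needs both compound and active enzyme to do so. If the protein simply fades in all three lines, try bromoTAG in place of Halo, bridged with BDPIC.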